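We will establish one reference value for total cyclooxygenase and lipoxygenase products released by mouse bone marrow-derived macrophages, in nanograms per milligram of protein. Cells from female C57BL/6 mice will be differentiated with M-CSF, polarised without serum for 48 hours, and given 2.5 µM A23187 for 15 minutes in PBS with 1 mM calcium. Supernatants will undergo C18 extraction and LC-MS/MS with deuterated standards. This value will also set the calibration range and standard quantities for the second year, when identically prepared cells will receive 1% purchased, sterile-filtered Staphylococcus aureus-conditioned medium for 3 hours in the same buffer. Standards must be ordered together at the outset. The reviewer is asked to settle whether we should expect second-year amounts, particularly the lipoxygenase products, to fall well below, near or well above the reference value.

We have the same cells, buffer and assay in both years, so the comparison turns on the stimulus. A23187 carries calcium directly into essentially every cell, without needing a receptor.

Does that make our reference an upper limit? It would if fifteen minutes of calcium entry drew out everything these cells can make, but we have only one stimulus at one time point, with nothing to show that. We also know nothing about the strength of the conditioned medium. The reference by itself therefore bounds the second year in neither direction, and nothing stated warns us which way it will go.

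Here we have to rely on the little that has been shown experimentally in these macrophages, because deduction will not supply it. They can respond only modestly to a short ionophore pulse, and release substantially more of both cyclooxygenase and lipoxygenase products during three hours in staphylococcal conditioned medium. We cannot say whether the stimulus or its duration is responsible, and other laboratories report mixed results.

We should expect amounts well above the reference, lipoxygenase products included, with moderate confidence and no firm multiplier. Before placing the order, we should stimulate one cell preparation both ways and compare peak areas per milligram of protein, using the batch of medium intended for the second year. We can then buy enough standards to cover the ionophore amounts and about ten times the highest pilot signal, as a working margin.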